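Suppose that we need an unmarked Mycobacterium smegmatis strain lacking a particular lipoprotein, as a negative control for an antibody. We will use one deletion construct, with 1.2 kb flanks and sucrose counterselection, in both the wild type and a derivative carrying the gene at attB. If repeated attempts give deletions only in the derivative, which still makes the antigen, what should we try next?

A faulty construct would be most people's first thought, but the same construct would have worked in the derivative.

More important is that we would know the mutant only through a demanding method of finding it. Methods that set a high bar make things seem rarer than they are. In fly ovaries, a genetic driver silences genes in cells where its fluorescent reporter cannot be seen, probably because visibility takes stronger activity.

Our bar includes arising by recombination and surviving both competitors and sucrose. Mistaking that for the ability to grow, we might declare the lipoprotein essential and forgo our best control.

The null may be healthy despite those failures, and the derivative offers a way to it. Transform the deleted derivative with an empty attB vector bearing another marker, running a matched gene-carrying control. Select only the new resistance, screen for loss of the old, and confirm by PCR and Southern blot that no intact gene remains. Essentiality becomes credible if only the control swaps in. If both swap readily, passage an empty-vector clone without antibiotic and screen for vector loss to obtain the unmarked null.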